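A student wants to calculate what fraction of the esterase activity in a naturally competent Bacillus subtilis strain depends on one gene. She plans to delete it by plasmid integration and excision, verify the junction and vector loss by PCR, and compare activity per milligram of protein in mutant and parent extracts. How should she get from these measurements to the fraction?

Most people would take a clone that passes both PCRs and calculate f = 1 − (mutant activity / parent activity). That formula assumes that the mutant has no copies of the gene, so consider whether the data establish this.

Let N be the number of copies at the native locus and E the number anywhere else. The requirement is N + E = 0. The junction product comes from primers flanking the native site, so a correct result in a pure clone gives N = 0. The vector reaction responds to backbone sequence and measures neither term. E is therefore undetermined. If E is above zero and the copy is expressed, f could be near zero even for an important gene.

Nor can E be assumed to be zero, since clones made this way can retain a copy elsewhere. The evidence is just a passing observation in one B. subtilis strain, and the mechanism and rate are unknown.

She needs a signal that depends on N + E. Two primers lying wholly within the deleted sequence can amplify their target wherever it sits, which makes this the first assay to try. The procedure follows.

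1. Establish the junction and plasmid loss in colony-purified clones.
2. Run the internal reaction, avoiding sequence shared with paralogs, which could give a band even when N + E = 0.
3. Require a product from parental DNA, none without template, and a product from an unrelated locus in each clone. Only then is a blank informative.
4. Restreak positives and retest fresh DNA, since mixtures and contamination also give bands. Discard persistent positives.
5. If every clone stays positive, sequence the product and then the genome to look for cross-priming, duplication or signs of selection to keep the gene.

She should calculate f only for clones with a correct junction, no vector and a controlled negative internal PCR.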